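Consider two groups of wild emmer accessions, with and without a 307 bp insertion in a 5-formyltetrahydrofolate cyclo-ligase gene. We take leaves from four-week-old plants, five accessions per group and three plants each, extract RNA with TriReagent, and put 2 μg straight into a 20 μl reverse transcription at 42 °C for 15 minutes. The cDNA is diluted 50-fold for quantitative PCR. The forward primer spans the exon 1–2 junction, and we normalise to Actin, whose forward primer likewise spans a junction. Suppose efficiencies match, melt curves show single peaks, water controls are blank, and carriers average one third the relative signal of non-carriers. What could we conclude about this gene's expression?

A threefold difference corresponds to about 1.6 cycles after normalisation, so the question is whether anything besides transcript abundance could separate the groups by that much.

With no DNase step, some genomic DNA probably enters the reactions, and water controls cannot reveal it. Nor would it cancel through normalisation, since it would contribute proportionally more to a scarce transcript than to Actin. However, both forward primers span splice junctions, so intron-containing DNA is a poor template. Any product retaining an intron would be longer and would probably give a second melt peak. To create this result, DNA would have to supply about two thirds of the non-carrier signal while sparing the carriers, which is implausible. A similar background in both groups would instead shrink the difference.

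The groups also differ in more than the insertion. Wild emmer is largely self-pollinating and strongly structured by population, so carriers may share linked regulatory variants or a wider genetic background. Such variation can readily produce threefold differences. This leaves the measurement intact, but five accessions per group cannot isolate the insertion as its cause.

Finally, emmer is tetraploid, and the primers may recognise both the A and B copies. An unaffected copy would dilute a reduction in the other, so the change in the insertion-bearing copy could be larger than measured.

The supported conclusion is that carriers have about one third as much transcript containing spliced exons 1 and 2, relative to Actin, in four-week-old leaves. This is a real association between the insertion and lower steady-state expression, and genomic carryover is not a credible explanation. It does not distinguish reduced transcription from faster RNA decay, and attributing it to the insertion itself would require further evidence, such as co-segregation in a cross.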